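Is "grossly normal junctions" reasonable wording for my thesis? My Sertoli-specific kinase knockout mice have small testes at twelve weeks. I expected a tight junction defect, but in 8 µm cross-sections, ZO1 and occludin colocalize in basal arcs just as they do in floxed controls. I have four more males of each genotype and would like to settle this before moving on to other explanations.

Sertoli tight junctions form a net that runs parallel to the tubule wall, and a cross-section shows only its cut edge. That edge can look the same whether the net is whole or torn to pieces, and the pieces can still contain both proteins. Even "grossly normal" therefore goes too far. For now, write that ZO1 and occludin remain near the basement membrane.

Use your remaining males to see the net face-on. Tease apart fresh tubules, treat briefly with collagenase, and fix for 5 hours at 4°C in 1% paraformaldehyde in PBS with 2 mM CaCl₂. Permeabilize, block, stain for ZO1 and mount them whole. Make maximum-intensity projections of confocal stacks through the junctional layer, stopping before the opposite wall can contribute signal.

Look in several regions per mouse for lines that enclose each cell or for disconnected scraps. If your floxed controls look broken, troubleshoot the preparation first. How often sections hide a defect is unknown. With small testes, also check for germ cell loss, which may itself change the pattern.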